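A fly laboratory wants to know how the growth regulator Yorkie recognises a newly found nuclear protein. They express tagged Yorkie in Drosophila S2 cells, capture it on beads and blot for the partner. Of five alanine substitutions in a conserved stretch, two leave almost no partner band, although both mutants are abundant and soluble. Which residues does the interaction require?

Ordinarily, each missing band is scored as a lost contact, but that ignores regulation. Roughly, partner captured = bait × fraction available × binding per available molecule. Phosphorylation at S168 keeps Yorkie cytoplasmic, so a distant substitution that raises it can erase the band through availability alone.

To remove that route, test all five substitutions with and without S168A. Blot for partner and phospho-S168, dividing both by captured Yorkie. Compare singles with wild type and doubles with S168A alone. Increased phosphorylation with restored binding in the double indicates a dispensable residue that probably acts through regulation.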